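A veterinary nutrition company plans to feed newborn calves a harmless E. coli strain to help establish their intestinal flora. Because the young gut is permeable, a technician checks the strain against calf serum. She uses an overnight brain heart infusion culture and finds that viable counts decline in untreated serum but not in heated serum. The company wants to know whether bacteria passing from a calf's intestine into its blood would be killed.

**Question 1. Does her result answer the company's question?**

It does not, because it describes only cells raised in rich broth. Prior growth affects complement sensitivity, and E. coli that is killed after rich medium can replicate in serum after minimal medium. Cells leaving the intestine may behave like the latter.

**Question 2. How should she extend the experiment?**

She should grow washed starters in both her broth and M9 with 0.4% glucose, avoiding rich supplements and matching growth phase. After washing, she should promptly add one volume of cells to nine of untreated or heated serum. She then divides the one-hour and three-hour counts by the initial count. The highest ratio in untreated serum governs the safety judgment, and a ratio above one means multiplication.

**Question 3. What should she do if the two cultures disagree?**

She should flag the hazard and test bacteria washed directly from fresh feces of animals colonized with that strain alone. Culturing them first could erase their gut adaptation. This check matters because the resemblance between minimal-medium and gut cells comes from limited work in mice and may not hold in calves.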